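Dear colleague,

A brain section darkened with Deep Space Black looks finished with. Its proteins carry biotin tags for capture, but the stain has covered those with avidin. Nevertheless, after hot detergent extraction it yields much the same protein profile as unstained tissue, probably because the avidin unfolds while the firmly attached tags remain.

A treatment can thus seem to spoil a specimen while sparing the one thing the next step requires. That brings me to your proposal.

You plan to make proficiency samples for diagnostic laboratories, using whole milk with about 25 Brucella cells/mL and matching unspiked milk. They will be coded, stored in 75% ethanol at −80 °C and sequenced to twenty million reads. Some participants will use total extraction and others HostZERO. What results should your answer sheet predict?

You might predict failure for HostZERO, reasoning that ethanol damages bacteria and lets the kit's nuclease reach their DNA. That treats the ethanol as others treat the stain, with protected DNA in place of the surviving tag. You could then dismiss true detections as contamination, and favour total extraction, which typically gives over 95% host reads and may miss the spike.

Predict instead that depletion will do better. It can detect this concentration after ethanol storage, at a few tens of target reads per million, well above unspiked milk. We don't know why, and some loss remains possible, so verify your own batch with and without depletion before sending it out.

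Tell participants using the kit to pellet 4 mL, remove the supernatant thoroughly, resuspend in 200 µL of PBS and deplete before bead beating. Require kit blanks too, and credit no gain in Pseudomonadaceae until it has been checked against them.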